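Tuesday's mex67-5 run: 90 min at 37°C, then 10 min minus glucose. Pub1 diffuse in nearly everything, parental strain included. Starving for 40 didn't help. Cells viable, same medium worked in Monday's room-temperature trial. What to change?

Shorten the 37°C step to about 10 minutes. With the parent failing too, the likeliest problem is the long shift, since even an hour at 37°C can suppress starvation granules, possibly by raising chaperones. The mex67-5 export block sets in within minutes, so you shouldn't need that long. Monday's result largely clears the medium. Go back to 10 minutes of starvation, as granules normally form by then and can start resolving by 30.

The next possibility is a difference in handling. Another 90 minutes of growth can nearly double the parent's density, and a larger pellet carries over more glucose. Aim for an OD600 of 0.4 to 0.6 at harvest, and filter and rinse the cells or wash them twice quickly. It's also possible that Pub1 granules form poorly while starvation itself is at 37°C, regardless of the earlier incubation.

You can sort these out in an afternoon using just the parent. Split one culture and give it 0, 10, 20, 30 or 90 minutes at 37°C, timed to finish together, since it's uncertain how soon suppression begins. Starve half of each at room temperature and half at 37°C, and image at 10 and 30 minutes. If only the longer shifts fail, use a short one that keeps the response near its unheated level. If everything starved warm fails, the starvation temperature is responsible. If even the unheated control fails, look at washing, density and imaging settings against Monday's.

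For the real run, shift in a shaking water bath with prewarmed medium, since a flask in an air incubator warms slowly. Include both strains, shifted and unshifted, with and without glucose. Keep shifted cells warm through washing and imaging, or fix them at temperature, because the export block reverses quickly on cooling. Confirm nuclear poly(A) accumulation once by oligo(dT) FISH under your final conditions.

If the parent won't make granules after any 37°C treatment, try an hour at a semi-permissive 33°C and recheck the export block, and look at Pab1 or Pbp1 in case the effect is specific to Pub1. Beyond that, a Mex67 auxin degron lets you drop the heat altogether.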